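Disturb a cell enough and it may cease to show the marker you know it by. Take microglia, the brain's resident defenders. When they mature without the actin regulator Arp2/3, some lose most of their CD11b, and we don't know why. Another marker, IBA1, still reveals them. The general point is that two identifiers which agree in healthy tissue can part company in the most altered cells.

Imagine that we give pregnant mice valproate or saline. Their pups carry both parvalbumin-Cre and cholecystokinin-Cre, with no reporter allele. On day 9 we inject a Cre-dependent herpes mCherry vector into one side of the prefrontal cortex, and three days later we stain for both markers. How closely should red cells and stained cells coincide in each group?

Again we have two identifiers and a developmental insult that could separate them. The two neuronal markers fade, as CD11b does. What no analogy could tell you is that Cre can stay, like IBA1. So expect close agreement after saline, and extra red, unstained cells after valproate. Dismiss those as leak, and you throw away much of your effect.

A neuron that has only recently lost its marker, both transcript and protein, can hold enough Cre to activate a fast vector. How it does so, and for how long, remains open. To know which cells you can reach, stain pups from treated and control litters for Cre itself on injection day, looking for more marker-negative cells within a stable total. Measure real leak in Cre-negative animals, and count every red neuron.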